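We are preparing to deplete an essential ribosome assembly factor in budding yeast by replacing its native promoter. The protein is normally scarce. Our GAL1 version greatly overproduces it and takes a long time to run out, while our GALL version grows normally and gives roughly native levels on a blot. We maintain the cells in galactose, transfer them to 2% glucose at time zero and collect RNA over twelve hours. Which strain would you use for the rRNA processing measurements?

Most people would pick the GALL strain because it starts with less protein to clear, and that is the right choice here. A weaker promoter can disappoint when it must stay silent in raffinose, where GALL has more basal activity than GAL1, probably because Gal80 cannot fully inhibit Gal4 at its incomplete pair of sites. Your off state is in glucose, however, which brings in repression through Mig1. There is no raffinose stage to call for a comparison of promoters in that medium.

Grow the GALL strain to early log phase, take a starting sample, and wash the rest into warm glucose medium. Dilute as needed to keep the cells growing exponentially and the glucose plentiful. Put a strain with the native promoter through the same shift, since changing the carbon source affects ribosome production by itself.

Follow the factor by western blot alongside the RNA samples. Base your interpretation on the earliest times at which it is clearly depleted, before slowed growth produces secondary defects in processing.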